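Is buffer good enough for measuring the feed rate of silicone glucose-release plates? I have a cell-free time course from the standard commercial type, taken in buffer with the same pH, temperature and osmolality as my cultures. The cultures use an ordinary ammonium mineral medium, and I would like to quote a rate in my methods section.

No, your figure would be about twofold too high. Ammonium cuts measurable delivery from standard plates roughly in half, reaching its full effect near 20 mM, possibly because ammonia reacts with glucose within the silicone. Redo the time course in your actual medium without cells, using three wells per time point and correcting for evaporation. Fit mass = rate × time + intercept, omitting values above about 13 mg in 96-well plates. Calibrate each plate type separately, since a high-release reformulation is nearly indifferent to ammonium, pH and osmolality.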